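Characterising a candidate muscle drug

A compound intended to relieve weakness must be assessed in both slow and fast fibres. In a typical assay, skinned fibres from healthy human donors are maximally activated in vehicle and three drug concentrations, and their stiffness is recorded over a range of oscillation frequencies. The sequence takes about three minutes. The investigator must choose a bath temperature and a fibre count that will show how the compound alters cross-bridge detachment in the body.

The customary choice is to cool the bath or prepare a large surplus of fast fibres. Both treat heat fragility as intrinsic, although it appears to depend on handling. Cooling can also alter the size, or even direction, of a kinetic response.

MHC I and IIA fibres both generally withstand this duration at 37°C when three precautions are combined. Their ends are fixed in glutaraldehyde before clipping, their first maximal activation takes place at 15°C, and oscillations are limited to 0.05% of length. After that first activation, fibres are relaxed, returned to a sarcomere length of 2.65 µm and warmed over 1–2 minutes. Solutions contain 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol.

Roughly 5% will fit poorly or lose over 10% of tension, and 12% is a prudent allowance. Testing n/(1 − exclusion fraction) means that 30 usable fibres require 32–35 of each identified type.

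The supporting evidence is limited and does not cover drugs, MHC IIX fibres or diseased muscle. Early runs should therefore compare tension loss between types and between drug and vehicle.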